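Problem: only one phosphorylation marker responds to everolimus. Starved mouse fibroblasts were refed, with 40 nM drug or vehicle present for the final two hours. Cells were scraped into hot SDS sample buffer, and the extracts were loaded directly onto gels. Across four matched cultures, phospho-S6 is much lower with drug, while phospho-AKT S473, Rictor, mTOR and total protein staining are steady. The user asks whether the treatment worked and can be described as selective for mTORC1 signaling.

The treatment worked, and the usual interpretation applies. Brief everolimus exposure complicates matters when Rictor is measured by its association with mTOR, because recovery in an immunoprecipitate can fall despite steady phospho-AKT. These samples went straight from hot SDS onto the gel. No complex had to survive extraction, so the Rictor band simply reports total abundance, which is expected to hold steady over two hours.

Proceed with ordinary quantification. Check that the bands lie within the detector's linear range. Divide phospho-S6 by total S6 and phospho-AKT by total AKT, probing for those totals if necessary. Normalize Rictor and mTOR to the total protein stain. Then divide each treated value by its matched vehicle value and report the mean and uncertainty across cultures.

Lower S6 phosphorylation with preserved AKT S473 phosphorylation is the expected acute rapalog response. Describe it as inhibition of mTORC1 signaling with the mTORC2 readout spared at this dose and time. That conclusion requires neither a higher dose nor an interaction assay.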